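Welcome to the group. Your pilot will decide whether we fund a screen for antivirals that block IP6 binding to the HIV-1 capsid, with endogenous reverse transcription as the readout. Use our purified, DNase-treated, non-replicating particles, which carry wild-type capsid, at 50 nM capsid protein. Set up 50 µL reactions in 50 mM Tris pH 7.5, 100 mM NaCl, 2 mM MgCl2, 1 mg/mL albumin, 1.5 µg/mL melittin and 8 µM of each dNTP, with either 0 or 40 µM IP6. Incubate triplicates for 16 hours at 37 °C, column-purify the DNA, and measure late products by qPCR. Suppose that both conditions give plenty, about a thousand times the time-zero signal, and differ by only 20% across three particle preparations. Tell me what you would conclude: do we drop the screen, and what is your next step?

My first concern would be whether the signal is real synthesis. Leftover plasmid would also be present at time zero, so a thousandfold rise rules that out as the main source. Column recovery or qPCR noise could blur 20%, but would hardly hide a large effect across three preparations. The dNTPs can bind the same capsid pore as IP6, though at 8 µM each they are unlikely substitutes. Melittin is cationic, but at about 0.5 µM it cannot mop up 40 µM IP6.

Is the zero condition really free of IP6, though? HIV-1 packages IP6 during assembly, so your particles bring their own. Whether they keep it depends partly on how thoroughly we open them. Albumin binds amphipathic molecules, and at about 15 µM it is in roughly thirtyfold excess over melittin, so it could lower the effective dose. The synthesis shows that dNTPs get in, but a lightly perforated envelope might still help retain capsid protein and bound IP6, or restrict entry of the added IP6. Either could make the two conditions look alike. That is a risk I infer from the recipe, and the pilot does not demonstrate it.

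The 16-hour endpoint could also flatten a difference. Each genome yields at most one finished copy, so a slower reaction has time to catch up.

I would conclude that added IP6 has little effect on final yield under these conditions. That does not tell us what a compound displacing the packaged IP6 would do. I am confident that this result is no reason to drop the screen, but a 20% window is no basis for funding it yet.

My next step is to repeat the comparison across a melittin titration, with and without albumin, sampling at 2, 4 and 8 hours as well as 16. I would recommend funding once we find conditions in which late products reproducibly collapse without added IP6 and are restored by it.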